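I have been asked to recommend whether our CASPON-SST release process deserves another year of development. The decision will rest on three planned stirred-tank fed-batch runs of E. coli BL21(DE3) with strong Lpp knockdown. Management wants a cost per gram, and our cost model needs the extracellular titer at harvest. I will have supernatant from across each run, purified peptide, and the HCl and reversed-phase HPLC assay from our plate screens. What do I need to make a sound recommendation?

Cost per gram depends inversely on titer, so the measurement matters more than any refinement of my spreadsheet. In this kind of reactor culture, acid treatment followed by HPLC often misses nearly all the released peptide. I could end up canceling a productive process. Acid-resistant membrane vesicles probably enclose the peptide, although it might instead precipitate or stick to something during preparation. The assay's success in plates does not protect me, and neither would a clean peak from spiked standard.

I will therefore quantify by SDS-PAGE from the first run.

First, I will pellet the cells and set aside supernatant that has been neither acidified nor filtered. I also need supernatant from a knockdown culture of the same age without product induction, so I must book that culture now.

Next, I will heat the samples in SDS sample buffer and load several dilutions on a 10–20% Tricine gel, alongside a dilution series of purified peptide. If the uninduced control has a strong band where my product runs, I will confirm my band's identity before quantifying it.

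After staining with Coomassie, I will measure only intact peptide, using lanes within the standards' linear range. Band mass in micrograms divided by original supernatant loaded in microliters is my titer in g/L.

I will also run HPLC on the same early, middle and late samples. If it reads low, I will put prepared and untreated portions side by side on a gel, loading equal amounts of original supernatant. A vanished band points to preparation. A surviving band without a matching peak needs its identity confirmed before I blame the chromatography. HPLC earns a place only when it matches the gel, and I will compare again after any change of medium, scale or knockdown strength.

The gel titers go into the cost model, and I will recommend continuing if the resulting cost meets our target.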